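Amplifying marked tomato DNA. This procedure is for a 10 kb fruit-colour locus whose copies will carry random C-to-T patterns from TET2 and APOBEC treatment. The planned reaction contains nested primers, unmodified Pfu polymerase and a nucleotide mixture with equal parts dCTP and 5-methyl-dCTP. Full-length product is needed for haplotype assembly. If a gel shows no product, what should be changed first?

1. Check the nucleotides. Long converted templates amplify poorly with standard dNTPs and efficiently with 5-methyl-dCTP, going by a passing observation at one human locus. This mix already contains it.
2. Check the enzyme. Unmodified Pfu stalls at uracil, and APOBEC leaves uracil throughout the template, whichever nucleotides you supply. Adjusting their ratio cannot remove that obstacle.
3. Make the usual correction for deaminated DNA. Replace Pfu with a long-range polymerase that reads uracil and accepts the modified nucleotide, and repeat the PCR.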